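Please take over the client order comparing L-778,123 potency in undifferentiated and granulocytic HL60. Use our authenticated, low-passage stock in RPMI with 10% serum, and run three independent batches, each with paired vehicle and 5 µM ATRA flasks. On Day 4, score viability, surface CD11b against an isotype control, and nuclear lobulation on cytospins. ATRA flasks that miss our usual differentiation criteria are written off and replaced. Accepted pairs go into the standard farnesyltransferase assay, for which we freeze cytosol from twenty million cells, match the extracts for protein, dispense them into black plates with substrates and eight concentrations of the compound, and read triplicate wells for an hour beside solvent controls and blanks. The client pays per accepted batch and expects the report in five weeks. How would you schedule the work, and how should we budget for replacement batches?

Each batch needs four days of treatment and about a day for extraction and assay, so five weeks is comfortable. ATRA slows growth, which means seeding for twenty million viable cells in the treated flask. Lobulation may be only partial on Day 4, but these are our usual criteria and the stock is authenticated and low passage, so I see no reason to expect frequent rejection. A bad ATRA aliquot or serum lot could fail several flasks together, though separate starts would expose that before all three were spent.

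I also have to consider whether the extracts could differ in ways that mimic a potency shift. Retinoic acid absorbs in the near ultraviolet, but little should survive cell washing and dilution, and it would be constant across that extract's dose series. Equal protein does not guarantee equal farnesyltransferase, yet normalizing to each extract's solvent control handles differences in rate. Enzyme abundance could still matter if it approaches the inhibitor concentration, so these are apparent IC50 values in cytosol, which is what this assay is meant to supply. Differing protease content might erode activity in one extract, but the hour-long traces would show curvature, and initial rates should be little affected. Differentiated cells may also bind more antibody nonspecifically, which the isotype control covers. None of this justifies extra work.

I'll run the order as written, expanding cells in week one and starting three independent pairs across weeks two and three, on Mondays or Thursdays so that Day 4 falls on a weekday. Accepted extracts will be assayed in week four, with both members of each pair on one plate, leaving week five for the report. Since rejected batches earn nothing, I'll budget culture and scoring for four pairs against three paid batches. That allowance is my judgment of the risk, and I'll start the replacement, with its own vehicle flask, only if a batch fails.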